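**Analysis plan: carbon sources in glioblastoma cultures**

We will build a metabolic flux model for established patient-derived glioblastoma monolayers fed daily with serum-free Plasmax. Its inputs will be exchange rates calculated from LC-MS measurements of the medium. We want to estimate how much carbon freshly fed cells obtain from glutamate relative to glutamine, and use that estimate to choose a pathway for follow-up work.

Exchange rates come from dividing a concentration change by elapsed time, which assumes that the nutrient was available throughout. In these cultures, roughly 100 µM glutamate is gone within about 3 hours. A 24-hour value would be set by supply, giving the model a glutamate influx about eight or more times too small and exaggerating glutamine's share.

As this behaviour varies among laboratories, we will first profile each line at 0, 1, 3 and 24 hours under study conditions, alongside identically coated cell-free wells. Lines with a steady change and ample glutamate remaining will retain endpoint rates. Plateaus or late depletion will prompt additional sampling.

Rapidly clearing lines will be sampled repeatedly within 3 hours, a choice grounded in practice without direct testing against endpoints. We will fit the initial linear segment well above the detection limit, subtract cell-free loss, multiply by volume and divide by protein. Exhausted samples will provide lower bounds only.

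Those lines probably have almost no external glutamate for about 21 hours daily. We will therefore model their intake as a pulse and select the pathway using rates from the period just after feeding.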